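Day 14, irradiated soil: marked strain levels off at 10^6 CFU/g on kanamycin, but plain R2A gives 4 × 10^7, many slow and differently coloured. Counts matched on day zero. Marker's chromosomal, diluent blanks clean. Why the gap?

Most likely, native organisms survived irradiation at undetectable levels and have since regrown. Contamination during watering or sampling comes next. Marker loss wouldn't produce assorted colours.

Plate uninoculated jars, plus unopened irradiated soil moistened aseptically and incubated sealed for two weeks. Similar colonies in both indicate survivors, while growth only in handled jars implicates handling. Read the R2A for at least seven days.

Your kanamycin counts remain usable if uninoculated soil gives nothing on kanamycin, but the plateau may reflect competition.

Next time, test every batch, because resistant organisms such as Deinococcus can sometimes survive even 50 kGy in dry soil. Check sterility after moist incubation, since immediate plating misses survivors. If anything grows, autoclave the irradiated soil shortly before use and retest. Start with one cycle, moving to an hour on three successive days if needed and if you can accept greater changes in soil chemistry.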